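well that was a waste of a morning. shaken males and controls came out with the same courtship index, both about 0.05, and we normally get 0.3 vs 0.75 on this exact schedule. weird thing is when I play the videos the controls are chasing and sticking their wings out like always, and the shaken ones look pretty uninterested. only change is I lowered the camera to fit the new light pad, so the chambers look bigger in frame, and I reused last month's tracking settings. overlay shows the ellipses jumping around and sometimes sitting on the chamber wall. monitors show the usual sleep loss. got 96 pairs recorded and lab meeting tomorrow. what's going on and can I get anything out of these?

This is almost certainly a tracking failure, and your 96 pairs should be recoverable. Lowering the camera changed the pixels per millimetre, so last month's arena outlines, fly sizes and distance cutoffs no longer fit. The light pad probably changed the background and threshold too. With ellipses landing on walls, both groups score near zero whatever the flies do.

Back up the videos and old settings, then recalibrate from a known chamber diameter. Redraw the arenas just inside the walls, rebuild the background from the new videos, and reset the threshold and fly size limits. Check any classifier cutoffs given in pixels. Test on a few pairs from each group, and once the ellipses stay on the flies and scores match your hand scoring, rerun everything with identical settings. If tracking still jumps, look for flicker or glare from the pad.

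For tomorrow, get someone to rename a random 12 to 15 pairs per group and score them blind while the tracker runs. Checking for courtship every 10 seconds over your usual window, stopping at copulation, gives a reasonable index in a few hours. Present that as preliminary, with the sleep data and a clip from each group, and leave out the 0.05 values.

Afterwards, mark the camera height and film a ruler at the start of each session.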